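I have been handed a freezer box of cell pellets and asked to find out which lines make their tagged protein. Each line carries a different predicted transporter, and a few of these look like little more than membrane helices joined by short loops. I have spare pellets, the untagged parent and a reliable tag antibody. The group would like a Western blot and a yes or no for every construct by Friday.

A yes will be easy to defend, but what would make me trust a no? I would normally avoid boiling and use 37°C. Yet even that can erase the band of a very hydrophobic protein, probably through aggregation. My loading control would look fine, and so might all the other transporters. None of them can vouch for the empty lane.

So room temperature belongs on my first gel. I'll digest the washed pellets with DNase I, since unheated lysates stay stringy, then add an equal volume of room-temperature 2× Laemmli buffer. Before anything gets warm, I'll divide each sample, parent included. Half stays on the bench and half goes to 37°C, both for about 45 minutes. Then I'll load equal amounts in neighbouring lanes, include a long exposure and pick the clearer condition for each protein.

The evidence for this rescue is slim, so I'll let my own lanes decide. If space runs short, I'll keep the bench samples. Nothing gets a no, or goes back for recloning, on warmed material alone.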